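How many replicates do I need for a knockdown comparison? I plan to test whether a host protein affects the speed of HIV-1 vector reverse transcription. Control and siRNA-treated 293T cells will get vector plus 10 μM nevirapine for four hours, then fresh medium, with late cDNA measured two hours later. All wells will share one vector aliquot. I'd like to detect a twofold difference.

Variation between vector batches is the usual worry, but your shared aliquot removes it. Before counting wells, look at the assumption that two hours without inhibitor means two hours of normal activity. Cells don't necessarily resume a process when its blocker is taken away, and replication can't correct a bias that every well shares.

Both your groups could sit near baseline, hiding a real effect. Any difference might also reflect how they recover from the drug, which you would misread as synthesis speed.

Under your conditions, cDNA synthesis stays suppressed after washout, late products most of all. The explanation is open, and even a model that includes particle decay is too optimistic. Budget for a flat or shallow curve.

Spend your first plates on a time course in both control and knockdown cells, each untreated, pulsed and continuously treated, with matching medium changes. Read early and late cDNA at washout, hourly and a day later. Use one untreated reference, because scaling each curve to its own maximum conceals incomplete recovery. Unless the pulsed slope quickly matches the untreated initial rise, compare the drug-free slopes instead, and calculate your replicate number from their variation between independent runs.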